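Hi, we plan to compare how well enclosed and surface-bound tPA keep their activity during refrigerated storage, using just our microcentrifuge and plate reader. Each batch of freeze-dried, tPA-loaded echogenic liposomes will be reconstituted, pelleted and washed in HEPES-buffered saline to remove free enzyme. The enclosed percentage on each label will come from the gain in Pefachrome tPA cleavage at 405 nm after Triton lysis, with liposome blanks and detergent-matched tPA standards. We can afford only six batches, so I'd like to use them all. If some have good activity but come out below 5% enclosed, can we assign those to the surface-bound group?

Your assay measures how much activity becomes available when the membranes dissolve. That equals the enclosed fraction only if the liposomes keep the substrate away from enclosed tPA until you add Triton.

Your controls handle several other concerns. Liposome blanks cover the loss of turbidity on lysis, detergent-matched standards cover Triton's effect on the enzyme, and washing removes most of the initially free tPA. Good activity also rules out a small gain caused simply by dead enzyme.

None of those controls tests the barrier, though. Freeze-drying and rehydration can leave bilayer defects, and echogenic preparations rely on that disruptive processing to trap air. Pefachrome tPA is a small peptide substrate, roughly a hundredth the mass of the enzyme, so a defective membrane could admit it while retaining tPA. Enclosed enzyme would then pellet with the liposomes, cleave substrate before lysis and gain almost nothing from Triton, just as surface-bound enzyme would. I can't tell whether your liposomes are that permeable, and findings on this effect vary between labs, but the way the liposomes are prepared makes it plausible. Because you would be sorting batches by this very readout, your storage comparison could end up being between leaky and sealed liposomes. Repeating the assay would not separate the explanations.

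You can probe the difference with your existing equipment by using a much larger reagent. Treat a washed aliquot with excess PAI-1, a protein inhibitor that should reach external tPA but be excluded by small defects, and then add substrate. Run an aliquot lysed before inhibition alongside it to confirm that the dose suppresses all accessible enzyme. Activity surviving only in the unlysed aliquot indicates sheltered tPA, whereas near-complete inhibition supports external exposure. This uses only a little of each batch.

So I wouldn't assign batches to the surface-bound group on a value below 5%, because the risk of misclassifying enclosed enzyme goes to the heart of your comparison. Keep all six, but label those batches as location unresolved until the protection test supports an assignment.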